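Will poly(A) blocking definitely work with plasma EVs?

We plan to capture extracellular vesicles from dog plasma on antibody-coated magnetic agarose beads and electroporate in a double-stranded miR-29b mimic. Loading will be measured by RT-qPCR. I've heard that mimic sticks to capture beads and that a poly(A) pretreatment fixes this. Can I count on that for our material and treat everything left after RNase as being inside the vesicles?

No, it isn't guaranteed for your system, and even where it works it removes only part of the background. It is still the first thing to try.

With HEK-293 EVs on anti-CD81 magnetic polystyrene beads, double-stranded mimic adsorbs to the coated beads and partly survives washing and RNase A. RT-qPCR picks it up with or without a pulse, which shrinks the apparent effect of electroporation. Poly(A) lowers that background, whereas additional washes or enzyme do little. Whether the antibody or the bead material is responsible is unsettled, so switching to agarose is no reason to assume you've escaped it.

Set up three conditions: blocked and pulsed, blocked and unpulsed, and unblocked and unpulsed.

1. Block the first two before cargo goes in. Start with 25 µg/mL poly(A) carrier RNA in electroporation buffer for 5 minutes at room temperature. Give the third buffer alone.
2. Add mimic to all three at 10 ng/µL.
3. Pulse the first at 1 kV/cm, which is 200 V across a 0.2 cm cuvette.
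4. Put each sample into 5 mM EDTA and chill on ice for 45 minutes.
5. Recover the beads with a magnet and wash once with 200 µg/mL RNase A in TE. Rotate for 20 minutes at room temperature in fresh RNase solution.
6. For the sharpest separation, freeze all three in that solution at −20 °C for three days. In the HEK-293 system this depresses unpulsed signal more than pulsed signal, at the cost of about half the endogenous U6.
7. Extract and quantify mimic relative to U6.

Look at the two unpulsed conditions first, since their difference tells you whether the blocker helps on your beads. If they adsorb mimic in the same way, expect the blocked one to be lower. In that case, make poly(A) part of your routine and express miR-29b loading as the blocked, pulsed signal divided by the blocked, unpulsed signal.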